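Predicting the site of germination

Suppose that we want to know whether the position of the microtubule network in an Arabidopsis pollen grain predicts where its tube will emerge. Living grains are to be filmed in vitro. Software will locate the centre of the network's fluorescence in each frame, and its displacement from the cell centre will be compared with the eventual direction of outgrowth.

The calculation assumes that fluorescence in ungerminated grains marks polymer. Tagged tubulins there are largely diffuse, and several gather around the vegetative nucleus and sperm cells, so the software could track those instead. EB1 fusions also miss the filaments. Collect the movies with LAT52::mCherry-MBD, which carries the MAP4 microtubule-binding domain; a moderately fluorescent line works. Because laboratories differ in their results, confirm in your own hydrated grains that filaments disappear after 15 minutes in 1.5 μM oryzalin but persist in DMSO. Then calculate displacements from the MBD-labelled meshwork.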